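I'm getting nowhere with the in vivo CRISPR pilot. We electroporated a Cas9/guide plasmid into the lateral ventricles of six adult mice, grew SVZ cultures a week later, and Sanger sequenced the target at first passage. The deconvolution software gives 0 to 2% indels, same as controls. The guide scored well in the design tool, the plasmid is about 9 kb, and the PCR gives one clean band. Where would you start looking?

I'd start with the delivery route. Adult electroporation mostly reaches cells in the ependymal layer and essentially misses the sphere-forming lineage, so you probably sequenced descendants of untransfected cells. Better efficiency or a longer wait is unlikely to change that. Sanger deconvolution also needs roughly 5% indels to be convincing, so rare editing could be invisible.

Next comes the guide, because a good score doesn't prove cutting. Nucleofect your control cultures, sort at 48 hours, and sequence a few days later, alongside a validated guide. Run this first, as it separates the causes without more mice. If both guides cut, the problem is in vivo. If only the validated one does, check your strain's target and PAM in your traces and try two new guides. If neither does, stain for Cas9 and sequence the plasmid, replacing CMV with CAG if applicable.

For edited cultures, nucleofection is enough. To edit stem cells in vivo, pilot a lentiviral guide in Cas9 mice, or electroporate neonates if your question allows it.

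To check what you are reaching, electroporate three mice with a fluorescent marker, ideally on the Cas9 plasmid. At two to three days, before it dilutes, section one brain and sort positive cells from the others for amplicon sequencing. Plate some too, expecting only tiny clusters that disappear on passaging. If these surface cells suit your question but labeling is scarce, try about 2 µL of endotoxin-free DNA at 3 to 5 µg/µL, with the anode beside the targeted lateral wall, since 9 kb plasmids enter less readily.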